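A clean, round hole in a stained section of bone graft looks just like a fat cell. When the graft was grown from cells in gel, however, such holes can be negative for every fat marker tried, and are probably residual gel. Testing for lipid requires freezing some tissue at harvest.

Swellings on axons in cat visual cortex mislead similarly. On straight connecting segments, many resemble synapses but contain mitochondria without transmitter vesicles, which takes serial electron microscopy to see. In both fields, outlines overcount, and checking contents needs its own preparation.

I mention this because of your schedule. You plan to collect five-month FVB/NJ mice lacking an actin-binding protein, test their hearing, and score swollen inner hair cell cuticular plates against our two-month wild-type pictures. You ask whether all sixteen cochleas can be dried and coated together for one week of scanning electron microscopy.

That would leave you with outlines only, your own version of the holes and swellings. Some could be innocent, because by about four months wild-type FVB/NJ plates can be enlarged and bear a small knob, even with good hearing. We know this from one colony and cannot explain it, but you risk crediting it to your mutation.

Before booking, add five-month wild-type littermates and use them to define normal at the same cochlear position. At harvest, keep one cochlea per mouse out of the dryer and embed it for radial sections. By transmission electron microscopy, accept uniformly dense plates as normal even if they overhang, and score discontinuous or displaced plates as pathological.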